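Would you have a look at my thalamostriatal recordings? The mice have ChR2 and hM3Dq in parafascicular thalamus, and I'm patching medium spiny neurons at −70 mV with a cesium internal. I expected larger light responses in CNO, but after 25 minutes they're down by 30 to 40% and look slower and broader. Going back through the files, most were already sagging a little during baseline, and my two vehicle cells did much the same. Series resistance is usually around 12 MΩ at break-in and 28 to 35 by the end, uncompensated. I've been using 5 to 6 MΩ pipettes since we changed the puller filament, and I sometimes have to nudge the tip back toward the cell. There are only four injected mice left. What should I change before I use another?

Fix the access first. Series resistance climbing from 12 to around 30 MΩ will make EPSCs smaller and slower, and the sagging baselines and vehicle cells point the same way. These recordings can't yet tell you what CNO does.

Rerun the puller's ramp test and adjust the program for 3 to 4 MΩ tips, which reseal less readily. The nudging suggests drift too, so park a pipette in the bath with perfusion running and watch it for 30 minutes. If it moves, check the holder seal and any pull from cables or tubing. If the slice moves, improve the harp and steady the flow.

Practice on uninjected mice with electrical stimulation until you can hold below 20 MΩ, with under 20% change, for 35 minutes. Monitor a 5 mV step every sweep and apply gentle suction when access first creeps up. If it still fails, try fresh, filtered internal and check its osmolarity. Compensation won't rescue unstable access.

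Then require a flat ten-minute baseline, interleave vehicle and CNO, and use one cell per slice, hemisecting to stretch each mouse. Terminal hM3Dq can suppress release, though it may not at this synapse, so include paired pulses to check. A decrease that survives stable access and is absent in vehicle could be real.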